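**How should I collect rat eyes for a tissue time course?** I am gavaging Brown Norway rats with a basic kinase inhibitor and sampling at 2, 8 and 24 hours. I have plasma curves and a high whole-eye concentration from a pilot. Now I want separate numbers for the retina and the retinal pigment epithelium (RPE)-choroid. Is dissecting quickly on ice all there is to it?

**Best answer:** However fast you work, unfixed retina tends to bring pigment along, and your compound may be concentrated there. The reading is multiplied by 1 + f(R − 1), where f is the mass fraction carried over and R is the RPE-choroid/retina concentration ratio. If R were 400, half a percent would triple it.

Take aqueous and vitreous right after euthanasia, before removing the eye, to avoid collapsing it. Then give the trimmed globe 90 minutes in 2 mL of room-temperature 10% neutral buffered formalin. Blot it, remove the front and lens, quarter the cup, and clear leftover vitreous. Lift out the firmed retina, remove dark flecks, and peel off the RPE-choroid. Inspect some sections for carryover, and use an extraction solvent that releases your drug from melanin.

Formalin washes out less than you might fear in pigmented rats, although few drugs have been checked. Test yours as 100 × fixed/fresh concentration in paired eyes, leaving retina, RPE-choroid and sclera unseparated. That reveals overall loss, though not redistribution or loss from retina alone.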